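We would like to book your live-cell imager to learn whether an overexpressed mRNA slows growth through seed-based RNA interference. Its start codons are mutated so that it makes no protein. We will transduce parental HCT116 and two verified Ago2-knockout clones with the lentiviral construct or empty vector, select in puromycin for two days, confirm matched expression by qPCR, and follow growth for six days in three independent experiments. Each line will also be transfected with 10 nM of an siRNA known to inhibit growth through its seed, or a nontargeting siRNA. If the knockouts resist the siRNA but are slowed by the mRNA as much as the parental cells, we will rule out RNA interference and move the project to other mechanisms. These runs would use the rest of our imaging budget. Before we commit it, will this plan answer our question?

The result you intend to act on is a negative one, so everything depends on whether your knockouts have lost the ability to repress through a seed. The rest of the design is sound. Two clones guard against a clonal oddity, matched expression removes a simple dose difference, and empty vector in each line accounts for selection and differing growth rates.

Ago2 is the main human Argonaute that slices targets, but seed-based repression does not require slicing. Ago1, Ago3 and Ago4 can all carry it out by recruiting TNRC6 proteins. Removing Ago2 takes away one carrier while leaving more small RNA available to the others, and because loading stabilizes Argonautes, their levels can rise in an established clone. Fragments of your mRNA could therefore find about as much working machinery in the knockouts as in the parental cells.

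Does resistance to the siRNA exclude that? It shows that one synthetic duplex, delivered once, needs Ago2 to slow growth, and that does count for something. But fragments produced continuously from an abundant transcript may differ in length, structure and route of loading, and need not share that preference. They are also replenished throughout the six days, while the siRNA is diluted as cells divide. A reduced pathway could fail to sustain the siRNA effect and still deliver the full effect of the mRNA, though labs have had mixed results on whether transfected and expressed RNAs differ this way after Ago2 loss.

You could thus obtain precisely your proposed result, reproducibly in both clones, while the mRNA was acting through seeds all along. I cannot say that this is the likeliest explanation, but it is plausible enough that you could conclude only that Ago2 is dispensable, with no imaging budget left to go further.

Please hold the booking until you can replace one knockout arm with cells in which the shared pathway is disabled, preferably an Ago1, Ago2 and Ago3 triple knockout. Confirm off the imager that a seed-match reporter is no longer repressed in them. If the mRNA still slows those cells relative to their own empty-vector control, you will have good grounds to move on.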